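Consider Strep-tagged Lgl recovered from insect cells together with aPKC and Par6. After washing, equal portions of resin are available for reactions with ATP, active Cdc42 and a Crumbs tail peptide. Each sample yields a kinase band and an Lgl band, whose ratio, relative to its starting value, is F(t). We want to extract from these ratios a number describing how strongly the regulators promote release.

The usual approach adds everything directly to washed resin, but the resulting decay mostly reports an unregulated reaction. To see why, let a fraction e of complexes have empty nucleotide pockets, with the rest holding ADP. Empty complexes bind ATP, phosphorylate Lgl and separate at a fast rate f. The others must first lose ADP at a slow rate s, which the regulators appear to raise. Ignoring unreleasable material,

F(t) ≈ e·exp(−ft) + (1 − e)exp(−st).

After washing, e behaves as though it were about four-fifths, so the term containing s is small. We therefore need to drive e toward zero.

Preincubate with 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes and leaving the ADP in. At 16 °C, add regulators, then immediately 100 µM ATP, and sample over 15 minutes. One exponential should now dominate. Allowing for an unreleased plateau P, fit F(t) = P + (1 − P)exp(−kt) and compare k(1 − P) with the early ATP-only slope.

Occupancy is inferred and the loading time is provisional, so confirm that preloading removes the fast ATP-only drop.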